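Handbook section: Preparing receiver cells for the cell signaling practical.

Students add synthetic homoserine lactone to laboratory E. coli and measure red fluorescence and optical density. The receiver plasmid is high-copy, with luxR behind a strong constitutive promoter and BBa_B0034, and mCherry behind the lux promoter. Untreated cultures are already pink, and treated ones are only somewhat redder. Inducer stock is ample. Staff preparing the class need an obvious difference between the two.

1. Test a luxR deletion. If the background disappears, excess activator is probably switching on transcription without ligand. If it stays, address the reporter promoter or readthrough.

2. Give luxR the very weak ribosome-binding site BBa_B0033, nominally a hundredfold cut in translation. This change matters most. Strong translation seems to guarantee full induction, but surplus activator can both raise background and lower induced color. Also build a weaker version with an inefficient start codon.

3. Keep mCherry translation strong, because reducing it dims treated and untreated cultures alike.

4. Titrate inducer on both versions and the original. Record baseline and plateau separately, since one may fall while the other rises. Include nonfluorescent cells, because baselines near autofluorescence make ratios unreliable.

5. Adopt the version with the best contrast at the class dose, keeping that dose around twenty times its half-maximal concentration. Less activator means more inducer is needed, which our stock allows.

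This approach rests on the related protein BjaR, so confirm the improvement before preparing cultures for the class.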